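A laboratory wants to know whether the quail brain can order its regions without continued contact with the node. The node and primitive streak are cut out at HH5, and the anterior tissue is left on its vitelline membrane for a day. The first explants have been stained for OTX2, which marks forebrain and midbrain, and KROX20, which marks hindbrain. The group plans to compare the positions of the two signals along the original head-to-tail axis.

The usual approach is to leave the explant as cut and read stain position as the place where each identity arose. This assumes that the tissue has kept its orientation.

Consider how the final image forms. A cell's position is its starting position plus its displacement. Excision leaves a slot between two halves of neural plate, and spreading extraembryonic tissue lets it gape. In chick, the halves fold separately, grow forwards, collide and protrude backwards into the gap. Correctly specified OTX2 tissue can thus end up behind KROX20, often in several patches. To read patterning from position, you must therefore remove both the gap and the room to spread.

1. In filter-paper culture, cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. Remove the excised tissue, and clear yolk and saline from the explant and nearby membrane.
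3. **Push the sides together with an eyelash knife until they touch.**
4. **Burn small spots in the membrane all around the explant, close to its edge,** using a soldering iron at about 250°C. Pilot a distance that holds the slot shut without scorching tissue.
5. Recheck contact, record orientation and incubate for about 24 hours.
6. Co-stain for CHORDIN and analyse positives separately, since they contain residual or regenerated node tissue.
7. Compare with stage-matched explants retaining the node, and with tightly confined intact embryos, which should pattern normally.

Expect a healed midline with OTX2 in front, although ventral markers will be missing. Support comes from example movies and stains in chick, with closure and confinement applied together, so use both and film your quail explants to confirm healing. Normal order in CHORDIN-negative explants shows only that coarse patterning can proceed without the node after excision.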